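Filtering a concentrated baculovirus stock is meant to clean it before it delivers material to cultured cells. I read that protein delivery can collapse while gene delivery barely changes, probably because cargo escapes through a sheared envelope. The usual titration would miss this.

EDTA, meant to open bacterial surfaces to a fluorescent probe, can instead leave intact-looking cells unlabelled, possibly by removing binding sites or essential metal ions. Both procedures appear to sacrifice something fragile that the routine check doesn't count.

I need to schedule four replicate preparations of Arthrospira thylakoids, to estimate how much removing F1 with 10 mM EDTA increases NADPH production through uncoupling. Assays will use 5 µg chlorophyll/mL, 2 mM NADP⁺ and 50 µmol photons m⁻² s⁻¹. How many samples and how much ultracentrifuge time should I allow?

My stripping step could also remove more than I'm counting. Chlorophyll is my titre, and the chlorophyll-free phycobilisome antennae are my cargo. Losing them would make all four replicates underestimate the gain. Synechocystis loses them to EDTA, and gains only about a third in dim light, against twofold once they're replaced. Arthrospira may behave similarly.

Since I can't drop the EDTA, I'll test replacement. That means booking a 16-hour sucrose gradient at 150,000 × g beforehand to purify phycobilisomes, plus two one-hour washes and a final pelleting per preparation. Each replicate needs five conditions: stripped and unstripped, each with and without added antennae, and reconstituted, unstripped membranes with 5 µM FCCP. I'll allow twenty samples plus dark controls, and look for restored, stripped membranes approaching the FCCP rate.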